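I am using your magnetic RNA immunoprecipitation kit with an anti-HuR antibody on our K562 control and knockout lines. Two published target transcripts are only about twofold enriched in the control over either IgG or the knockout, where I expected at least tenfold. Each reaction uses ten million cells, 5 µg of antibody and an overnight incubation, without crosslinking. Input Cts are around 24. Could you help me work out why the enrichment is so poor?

High background is my first suspect, since both negative controls agree. Calculate percent input and blot input, unbound and bead fractions for HuR to distinguish these causes:

1. If both negatives recover substantial RNA (roughly above 0.1%), preclear, shorten the incubation to two hours at 4°C and wash six times, trying 300 mM NaCl. Change tubes for the last wash.
2. If little HuR is captured, check antibody and bead compatibility, or try the RIP-proven clone 3A2. Blot the lysis pellet too, since HuR is mostly nuclear. If your control is a selected clone, compare its input with dilutions of parental K562 lysate, in case it has less HuR to pull down.
3. If HuR is captured but little RNA follows, suspect overnight degradation or dissociation. Shorten the incubation and add fresh RNase inhibitor.

Include ACTB as a positive control. If enrichment stays low, try 0.1% formaldehyde for ten minutes, reversing crosslinks before extraction.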